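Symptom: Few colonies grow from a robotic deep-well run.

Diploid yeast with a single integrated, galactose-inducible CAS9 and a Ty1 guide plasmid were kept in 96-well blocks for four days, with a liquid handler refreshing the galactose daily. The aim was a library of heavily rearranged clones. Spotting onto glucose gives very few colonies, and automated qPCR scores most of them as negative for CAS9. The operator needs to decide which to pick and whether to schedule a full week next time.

Likely cause: Cells that keep cutting Ty1 mostly die. Cutting also greatly increases loss of heterozygosity (LOH) and aneuploidy, either of which can remove a lone CAS9 copy. A typical survivor probably acquired a few alterations, lost the gene and stopped changing. Rejecting the negative colonies would therefore waste rearranged clones, and a week of induction is unlikely to improve them.

Remedy:

1. Pick colonies whatever their qPCR result, and record the genotype. Expect about three alterations each, excluding aneuploidy, divided roughly equally between rearrangements and LOH.
2. Program the next run for two to four hours in galactose, followed by glucose. This should give a similar yield per clone with most cells alive. If you keep the long schedule, plate about a thousand times more cells.
3. Remove the guide plasmid before analysis, because leaky expression on glucose allows further cutting in clones that retain CAS9.
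4. Sequence a pilot set. Score a terminal deletion paired with a terminal duplication as one candidate rearrangement. Confirm candidates and look for balanced events with long reads or chromosome gels.
5. List the event that removed CAS9 separately, since survival selected for it.
6. Check that nearly all deletion and duplication breakpoints fall in the targeted repeats. Most LOH breakpoints will fall elsewhere, which does not by itself show off-target cutting.
7. Calculate rates only for pulsed wells, as events divided by clones, assuming one division. This is approximate because Cas9 may linger. The four-day wells have no known effective exposure.

Limits: These expectations rest on little evidence, and the timing of CAS9 loss is inferred. Compare short and long inductions in your pilot before filling more blocks. Repeated pulses are untested, extra CAS9 copies could change the outcome, and the figures do not apply to haploids.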